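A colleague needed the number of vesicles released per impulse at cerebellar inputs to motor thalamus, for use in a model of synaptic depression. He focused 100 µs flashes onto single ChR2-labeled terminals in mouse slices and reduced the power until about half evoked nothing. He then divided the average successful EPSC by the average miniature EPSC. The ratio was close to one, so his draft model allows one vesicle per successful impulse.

The ratio may reflect the stimulus more than the synapse. Just-sufficient light is thought to depolarize a terminal so gradually that calcium entry falls and only about one vesicle fuses, even where a normal spike releases several. Dropping failures cannot correct that. His vesicle count could be two or three times too small, and the model's depletion estimates would inherit the error.

He should first inspect the existing onsets, because long, wandering delays are a warning. Above all, he needs a new numerator. For each terminal, he should test ascending pulse energies, 80–100 times apiece, scoring events out to at least 10 ms. The right energy is the lowest at which successes stop growing, failures stop falling and latency is brief and stable. A spot of about 10 µm keeps the input single, provided that responses at this energy vanish about one diameter away. He can then divide the plateau success amplitude by the miniature amplitude.

The mechanism is inferred, and results vary among laboratories. If his ratio remains near one on the plateau and agrees with electrical stimulation, his assumption stands.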